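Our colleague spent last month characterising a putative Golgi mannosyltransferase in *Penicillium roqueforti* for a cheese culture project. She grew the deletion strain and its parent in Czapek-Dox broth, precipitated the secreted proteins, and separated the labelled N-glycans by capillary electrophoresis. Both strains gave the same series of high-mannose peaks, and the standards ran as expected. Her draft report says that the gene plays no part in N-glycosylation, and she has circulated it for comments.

Every sample came from Czapek-Dox, a defined minimal medium, and nothing shows that the parent makes this enzyme's product there. That gap undermines the conclusion. In *Aspergillus fumigatus*, minimal medium hides the whole detectable contribution of Och1, whereas Sabouraud broth reveals it.

She should repeat the profiles in Czapek-Dox and several complex media. Sabouraud is a reasonable candidate, though its effect cannot be assumed for another fungus or gene. One lot of each medium and an uninoculated control will account for glycans from the ingredients. Each run should continue well past the Man9GlcNAc2 standard.

She also needs the deletion strain complemented from a constitutive promoter. If it alone gains peaks, the protein is functional and her conditions probably leave the native gene uninduced. If a parental peak is missing from mutant and control but reappears on complementation, she can assign it to the gene and characterise it by mass spectrometry and mannosidases. If every strain still matches, expression and redundant enzymes need checking. For now, the report should say only that no difference was detected in Czapek-Dox.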